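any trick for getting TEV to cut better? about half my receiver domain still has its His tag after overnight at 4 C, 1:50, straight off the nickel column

My best bet is the nickel elution buffer, since high imidazole and salt both slow TEV. Cleave while dialyzing into 50 mM Tris pH 8, 150 mM NaCl, 0.5 mM EDTA and 1 mM DTT. Use 1:20 by mass, with two to three hours at room temperature before the night at 4 C.

If that doesn't finish it, try small aliquots with these in mind, likeliest first:

1. The TEV is tired. It's a cysteine protease and loses activity with oxidation and freeze-thaws. Compare a fresh aliquot, ideally alongside a protein you know cuts well.
2. The site is too close to the fold. Suspect this if your control cuts but your protein remains slow at 1:5. Adding three to five Gly/Ser residues between the site and the domain usually fixes it.
3. Some of the protein is aggregated. Cleavage then stalls at the same fraction however much TEV you add. Spin hard or run size exclusion first.

If half is enough material, just pass it back over nickel in about 20 mM imidazole, after removing the EDTA and DTT. Cut protein flows through, while uncut protein and His-tagged TEV bind. Receiver domains can dimerize, so check the flow-through on a gel, and expect to lose some cut protein to mixed dimers.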